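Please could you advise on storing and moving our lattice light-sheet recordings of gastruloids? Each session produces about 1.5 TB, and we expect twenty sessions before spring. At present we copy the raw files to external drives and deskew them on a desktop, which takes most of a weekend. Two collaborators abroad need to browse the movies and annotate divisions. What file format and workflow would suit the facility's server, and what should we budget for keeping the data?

I would convert the recordings to OME-Zarr on the facility server and let your collaborators view them remotely. It stores small chunks at several resolutions, so they load only what they are looking at.

Transfer each session directly to the server, verify checksums, and run deskewing, cropping and conversion as one batch job. PetaKit5D is designed for this scale. Use lossless Zstandard compression and start with chunks of about 128 pixels per side. A 1.5 TB transfer takes roughly four hours over gigabit Ethernet, or under an hour at 10 gigabit with fast disks.

For shared browser annotation, try webKnossos. Mastodon in Fiji is better for full lineages, though it works best with a downsampled local copy. Have both collaborators test one movie before you convert the rest.

You will have 30 TB of raw data, and deskewing can double the volume or more. I would request 60 TB of working space, plus two archived raw copies in separate locations. At rough planning rates of US$50 to $150 per TB annually for server storage and $12 to $25 for cold storage, allow $4,000 to $11,000 a year, plus any retrieval fees. Your facility's quote may be lower.

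Compression often halves these volumes, so measure it on one session before buying, and keep the external drives until you have tested a restore.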